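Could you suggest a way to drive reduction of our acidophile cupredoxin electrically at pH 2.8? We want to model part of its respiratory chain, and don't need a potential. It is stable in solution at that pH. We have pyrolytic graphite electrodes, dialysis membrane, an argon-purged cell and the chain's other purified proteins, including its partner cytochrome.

Direct reduction would make your protein touch a solid, which solution stability doesn't test. Such contact can probably warp a fold that would otherwise hold. On graphite, this cupredoxin falls nearly silent by pH 3.5, so you could mistake a working chain component for an inactive one.

Even a native pH can inactivate a protein irreversibly on an electrode. Establish your limit with fresh films, returning each to pH 4.8 and comparing recovered peak area with a constant-pH control.

Below that limit, let the more surface-tolerant cytochrome carry the electrons. Preincubate it with equimolar fresh cupredoxin, trap both under the membrane, and scan at 2 mV/s, since fast scans hide the mediated peak. Confirm the assignment against each protein alone, a non-partner and a redox-inactive variant, none of which should give that peak.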